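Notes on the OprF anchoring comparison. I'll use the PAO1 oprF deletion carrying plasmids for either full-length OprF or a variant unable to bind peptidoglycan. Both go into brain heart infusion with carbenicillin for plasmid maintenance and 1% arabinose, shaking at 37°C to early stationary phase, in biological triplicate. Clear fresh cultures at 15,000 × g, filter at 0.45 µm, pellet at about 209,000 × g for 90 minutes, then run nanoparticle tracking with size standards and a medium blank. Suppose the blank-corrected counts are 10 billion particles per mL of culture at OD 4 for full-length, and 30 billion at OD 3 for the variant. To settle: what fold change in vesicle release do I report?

The raw counts differ threefold, but the cultures contain different amounts of biomass. Full-length OprF gives 2.5 billion particles per mL per OD unit, and the variant gives 10 billion, a ratio of 4.

If that proved wrong despite good standards and blanks, the likeliest hidden step would be in the flask. Lysed cells shed membrane fragments that pass the filter, pellet and scatter light like budded vesicles. As a rough estimate, one cell contains enough membrane for a few hundred small vesicles, so explaining the whole excess would take lysis of several percent more of the variant population with efficient fragmentation, or considerably more if most debris is cleared. The lower OD does not establish this, since slower growth would also produce it. Brain heart infusion is osmotically supportive, the variant retains its membrane barrel, and fresh cultures harvested in early stationary phase have had little time to deteriorate. Loss of anchoring also directly favours blebbing from living cells. Some lysis is possible, but it is the less likely explanation for most of the increase.

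Carbenicillin could aggravate an envelope defect, since it targets peptidoglycan synthesis. Both strains, however, carry the resistance plasmid, whose beta-lactamase should deplete the drug well before these densities. A large difference caused by the antibiotic is therefore unlikely.

The figure to report is an approximately fourfold increase in vesicle-sized particles released per OD unit for the variant relative to full-length OprF, with the threefold increase per mL and both ODs given alongside it. This describes accumulated yield at harvest, and increased vesiculation is its likeliest reading. A further claim that the particles arise specifically by outer membrane budding would need cytoplasmic and inner membrane markers measured in the two preparations.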